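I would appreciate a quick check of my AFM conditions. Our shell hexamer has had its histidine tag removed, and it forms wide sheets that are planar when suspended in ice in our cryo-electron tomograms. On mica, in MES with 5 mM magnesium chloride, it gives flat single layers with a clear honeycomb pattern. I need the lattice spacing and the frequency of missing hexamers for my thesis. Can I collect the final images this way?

A hasty AFM result can describe a sheet as flat when the surface has flattened it. That risk arises when a sheet that tends to curve is stuck directly to mica, often with magnesium after tag removal, and it calls for keeping a flexible cationic tag. Your sheets are already planar without a support, so there is no sign of curvature for the mica to conceal. Direct adsorption suits your packing measurements, and you can go ahead.

Keep the present buffer and loading, and scan with the lowest force that resolves individual hexamers. Check the lateral calibration, let drift settle, and record several fields from independent depositions. Use a sheet edge beside bare mica to confirm that you are measuring a single layer.

Measure across several repeats along each of the three lattice directions, and divide each distance by the number of repeats. Report the vacancy fraction as empty sites divided by all sites inspected. Count from individual scans, since hexamers can move between frames, and check that repeated scanning is not creating holes.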